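Anyone studying zebrafish muscle would take a newly red fibre as evidence that a red precursor had joined it. My reading today complicates that. After precursors are killed, wounded fibres can redden transiently, probably from absorbing the dead cells' fluorescent protein, so the precursors get credit for repair they didn't do.

I also read that natural killer cells pick up CD3, a T cell surface protein, while touching activated T cells. They then get thrown out of the analysis as T cells. Both markers seem to record who was nearby as well as what a cell is.

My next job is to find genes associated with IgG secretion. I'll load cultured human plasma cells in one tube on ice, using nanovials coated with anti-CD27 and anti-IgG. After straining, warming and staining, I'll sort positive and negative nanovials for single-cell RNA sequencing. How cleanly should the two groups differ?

I too would be assigning identity from a transferable molecule after crowding unlike cells together, which lets bystanders inherit the label. My donors are the IgG secretors, which leak a little even when cold, and my recipients are everyone else's nanovials. I should expect non-secretors among the positives, diluting the expression differences and perhaps hiding real associations.

Unlike CD3, the IgG crosses through the liquid, so I can catch it on the way. I'll put unconjugated anti-IgG into the cell suspension at about 25 µg/mL before adding it to the nanovials. I'll remove it with two cold rinses before warming, so that each cell's own output is captured. Then I'll stop secretion at about 30 minutes, before saturation flattens the differences I want to relate to genes.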